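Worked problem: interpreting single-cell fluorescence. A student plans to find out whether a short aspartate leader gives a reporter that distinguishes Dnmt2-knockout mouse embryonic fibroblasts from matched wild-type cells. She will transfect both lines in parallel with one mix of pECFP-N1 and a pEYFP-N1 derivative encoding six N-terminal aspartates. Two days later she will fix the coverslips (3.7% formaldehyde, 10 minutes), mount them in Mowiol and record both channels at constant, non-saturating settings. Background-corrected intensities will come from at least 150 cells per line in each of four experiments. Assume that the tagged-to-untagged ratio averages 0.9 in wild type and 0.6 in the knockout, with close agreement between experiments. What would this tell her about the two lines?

Let's start with what the detector sees. Each channel reports the number of mature fluorescent molecules, multiplied by their brightness and detection efficiency. Because both lines receive one plasmid mix with matching promoters, dividing yellow by cyan largely removes differences in uptake, transcription and cell thickness.

Could we be fooled by using two different proteins? EYFP and ECFP differ in brightness, maturation and response to fixation, so 0.9 does not mean that the leader costs wild-type cells 10%. But suppose the lines handled the reporters identically. Those factors would apply equally to both, and we would see 0.9 twice. To get 0.6, something must lower yellow relative to cyan by a third specifically in the knockout. The two proteins have nearly identical sequences and codon usage, so a general change in translation or turnover should affect them similarly. EYFP is more sensitive to pH and chloride, but fixation and a shared mountant largely erase such differences between cells. A bias that large is unlikely.

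What else glows? Autofluorescence could inflate the cyan channel, but it would have to add about half as much again to the knockout's true cyan signal after correction. That is implausible in clearly transfected cells expressing from CMV promoters.

So we divide 0.6 by 0.9 and get about 0.67. The reporter reproducibly distinguishes the lines, with the knockout giving about one-third less tagged signal per unit of reference. This fits reduced production of the aspartate-tagged protein without Dnmt2, although the ratio alone does not separate synthesis from degradation. If she later wants to establish the mechanism, an untagged pair and Dnmt2 rescue would test dependence on the leader and the enzyme.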